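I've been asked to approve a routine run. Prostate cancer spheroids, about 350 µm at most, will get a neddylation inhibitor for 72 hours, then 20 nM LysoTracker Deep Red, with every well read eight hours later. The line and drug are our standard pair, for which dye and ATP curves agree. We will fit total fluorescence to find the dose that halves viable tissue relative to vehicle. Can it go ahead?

Unequal loading time is the obvious concern, but all wells are read at eight hours, when uptake is levelling off.

What catches my eye is that we are comparing totals between objects of different sizes. A score misleads when it rises with something other than the property claimed for it. If we were claiming senescence, I would object: arrest brightens spheroids only slightly, while leaving them smaller, so the total drops and the arrest could be missed.

But we are claiming viable tissue, which is just what this dye follows by collecting in the living outer layers. Size belongs in the answer. Small prostate spheroids treated for three days are also well within the conditions where that works. I'll approve the run unchanged and read the halfway dose from the falling curve.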